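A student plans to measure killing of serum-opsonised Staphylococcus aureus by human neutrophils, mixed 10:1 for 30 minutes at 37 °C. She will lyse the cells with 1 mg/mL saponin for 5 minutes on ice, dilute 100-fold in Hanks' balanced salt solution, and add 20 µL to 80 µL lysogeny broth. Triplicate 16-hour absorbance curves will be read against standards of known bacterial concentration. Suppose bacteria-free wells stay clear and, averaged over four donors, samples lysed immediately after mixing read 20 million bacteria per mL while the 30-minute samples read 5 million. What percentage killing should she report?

Reading bacterial numbers from growth curves works best on healthy, dispersed broth cultures. It assumes that samples and standards share a lag and growth rate, so that a later rise in absorbance means fewer live cells. I need to ask whether staphylococci recovered from neutrophils behave that way.

My first thought is that they cluster, and saponin may leave several trapped together in cell debris. That would exaggerate killing on plates, where a clump gives one colony. In broth, though, every viable member contributes to growth, so clumping matters much less. The saponin itself is diluted 500-fold to 2 µg/mL and is the same at both time points, so I would not expect carryover to distort the ratio.

I take recovery time more seriously, because survivors of oxidant exposure might restart slowly and be read as fewer cells. A fourfold difference is two doublings, or roughly 50 to 60 minutes in this medium. Injury would have to delay the whole population that long to explain the result without any killing. A ten-minute delay would only make the true figure roughly 68%. Since neutrophils readily kill opsonised S. aureus on this timescale, and the fastest-recovering survivors dominate the curve, I think a modest bias is much likelier than a spurious effect.

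I would therefore calculate 100 × (1 − 5/20) and have her report 75% killing at 30 minutes, relative to the immediately lysed samples and as measured by outgrowth.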